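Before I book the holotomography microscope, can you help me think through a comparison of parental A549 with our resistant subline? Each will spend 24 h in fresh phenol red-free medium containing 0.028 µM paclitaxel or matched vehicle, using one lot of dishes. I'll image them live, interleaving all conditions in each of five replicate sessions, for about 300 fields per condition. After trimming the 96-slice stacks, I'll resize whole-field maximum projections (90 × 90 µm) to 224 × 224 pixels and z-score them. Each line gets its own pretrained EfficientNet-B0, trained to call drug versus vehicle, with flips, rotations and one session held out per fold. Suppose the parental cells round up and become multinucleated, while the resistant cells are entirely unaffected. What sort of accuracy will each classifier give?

Holotomography measures refractive index, which in cells mainly reflects dry mass concentration. Rounding and multinucleation change cell outlines and internal structure over several micrometres, so they will survive projection, z-scoring and resizing to about 0.4 µm per pixel.

Because the fields are unsegmented, a network could in principle recognize the treatment from the background. However, 0.028 µM paclitaxel is only about 24 ng/mL. That shifts the medium's refractive index by roughly a few billionths, against an instrument sensitivity of around one ten-thousandth. The vehicle is matched, and unaffected resistant cells would shed no extra debris. Debris in treated parental dishes could contribute, but it is a consequence of the drug and cannot influence the separately trained resistant classifier.

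Dish texture, focus and optical drift could also be memorized during training. To raise held-out accuracy, though, they would have to track treatment in the same direction across sessions. One dish lot and interleaved imaging leave little reason for that. A peculiar dish could push an individual fold above or below chance, but should give no consistent advantage. With no cellular response, the network therefore has nothing transferable to learn.

The parental classifier should be highly accurate, roughly 90 to 99%, with errors concentrated in sparse fields or those containing only normal-looking cells. The resistant classifier should score about 50% on the balanced held-out sessions, even if its training accuracy climbs. With about 600 fields for that line, sampling alone gives a 95% range of roughly 46 to 54%, and correlation within dishes will widen that somewhat.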